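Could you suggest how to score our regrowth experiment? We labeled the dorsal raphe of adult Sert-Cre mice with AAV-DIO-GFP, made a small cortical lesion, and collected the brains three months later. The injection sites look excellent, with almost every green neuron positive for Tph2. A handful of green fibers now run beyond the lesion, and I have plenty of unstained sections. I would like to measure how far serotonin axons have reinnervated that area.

First establish what those few fibers are. DIO vectors can express in neurons lacking Cre, and a small non-serotonergic minority could dominate your sparse sample, however good the raphe looks. Co-stain each scored field for GFP, serotonin and its transporter, SERT. Trace fibers through high-resolution confocal stacks, measuring reinnervation only where serotonin or SERT runs along the GFP axon itself. Keep GFP-only fibers in an unconfirmed category, as genuine axons may stain weakly. DIO leak is poorly quantified, so also report colabeled length over total GFP length for each field and animal.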